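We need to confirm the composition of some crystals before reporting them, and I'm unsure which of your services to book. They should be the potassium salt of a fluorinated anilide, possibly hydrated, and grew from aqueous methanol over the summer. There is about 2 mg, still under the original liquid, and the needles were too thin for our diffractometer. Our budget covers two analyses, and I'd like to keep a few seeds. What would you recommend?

I'd book electron diffraction (3D ED or MicroED) first, then a combined proton and fluorine NMR session. Needles too thin for X-rays are often ideal for electrons, and a few can give a structure showing the anion, the metal and any ordered water.

The main thing to establish is whether the anilide survived. Months in basic aqueous methanol can hydrolyse an amide, especially a trifluoroacetanilide, and an anilide deprotonated at nitrogen is readily reprotonated by water. Your needles could therefore be a potassium carboxylate, the neutral anilide, or even potassium bicarbonate formed from air.

If you have a ring CF₃, especially para to the nitrogen, it might also have hydrolysed to a carboxyl group, though how readily is uncertain. Look for loss of the fluorine signal near −60 ppm, and ask the crystallographer to check for two terminal atoms on a planar carbon before modelling CF₃ disorder, which can hide the change.

I'd divide the sample like this:

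- Move a few seeds into a separate, tightly sealed vial with some mother liquor before submitting anything. Keep the remaining liquor too.
- Send a small cluster, still wet, for electron diffraction. Request cryogenic transfer, because the vacuum can strip out water of crystallisation. Ask whether EDS can be included to confirm potassium.
- Use about 1 mg for NMR in DMSO-d₆. Wick off the liquid thoroughly, but avoid washing, which may dissolve the needles. Supply some parent anilide for comparison. Loss of the NH signal together with shifted aromatic signals supports the salt, while missing aryl or acyl signals point to cleavage. The water peak won't give you a reliable hydration number.

If electron diffraction is unavailable, synchrotron diffraction is the best substitute and usually locates water more reliably. Failing both, book NMR and SEM-EDS, and report the hydration as undetermined.

I'd skip CHN, TGA and Karl Fischer, since each would consume most or all of your sample. Mass spectrometry is also poor value for confirming the salt, because the neutral anilide can give the same ions. If a ring CF₃ is missing, though, high-resolution negative electrospray on a needle and the liquor is a worthwhile follow-up, since conversion to COOH lowers the mass by 23.998 Da. When reporting, bear in mind that diffraction identifies individual needles, and the NMR is your evidence that they represent the batch.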